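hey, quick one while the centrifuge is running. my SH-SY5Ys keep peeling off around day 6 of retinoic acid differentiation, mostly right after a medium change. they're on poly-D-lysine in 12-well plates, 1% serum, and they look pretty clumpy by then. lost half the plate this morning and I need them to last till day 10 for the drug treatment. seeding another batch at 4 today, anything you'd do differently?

I'd add laminin on top of the poly-D-lysine, as differentiating SH-SY5Ys often lose their grip on PDL alone. Use 10 µg/mL for 2 hours at 37 °C and don't let it dry. If time's tight, diluted Matrigel takes an hour, or put 1 to 2 µg/mL laminin in the medium.

Seed a good single-cell suspension at around 50,000 to 75,000 per well, or lower if you're there already, since clumps peel off together. Do half changes every two to three days with warm medium and fresh RA, pipetting slowly down the wall with no aspirator. Try a few wells at 2 to 3% serum as a backup.

For the surviving wells, add laminin at the next feed, and on day 10 spike the drug in without changing the medium.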